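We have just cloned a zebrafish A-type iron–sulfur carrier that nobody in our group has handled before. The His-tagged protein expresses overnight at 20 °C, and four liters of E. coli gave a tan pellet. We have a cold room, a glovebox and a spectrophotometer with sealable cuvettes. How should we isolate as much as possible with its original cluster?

The customary choice is to exclude oxygen throughout, but that can cost you the preparation. His-tagged mouse ISCA1 may fall out of solution anaerobically while keeping most of its cluster in air. Its paralog ISCA2 is fine anaerobically, so family resemblance cannot decide this. Outcomes also vary among labs, which makes your own check essential.

Halve the pellet and run the same purification in the cold room and the glovebox. Record both spectra, sealing the anaerobic cuvette. Let their shapes decide first, because an air-exposed protein can hold plenty of iron in a different cluster or at different cysteines.

If the shapes differ, default to the glovebox. If they coincide, measure iron and sulfide per monomer and call the smaller value occupancy, assuming one [2Fe–2S] per dimer. Adopt the route with the higher value of soluble monomer moles × occupancy / 2. Should only the air sample survive, identify the cellular cluster by whole-cell Mössbauer spectroscopy of ⁵⁷Fe-labeled cultures, with and without induction. Later transfer experiments belong in the glovebox in every case.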